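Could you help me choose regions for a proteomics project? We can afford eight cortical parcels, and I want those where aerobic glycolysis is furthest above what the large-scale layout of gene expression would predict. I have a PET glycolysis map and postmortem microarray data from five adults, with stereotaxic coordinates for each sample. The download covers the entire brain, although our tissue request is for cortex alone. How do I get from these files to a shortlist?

Your shortlist will be a ranking of residuals, so it depends on how well you estimate the expression gradients. Estimate them from the entire download, including subcortex, brainstem and cerebellum. Cortical expression varies rather little, and its gradients may be pieces of brain-wide axes that the other structures help locate. If you filter first, a parcel could top your list simply because the gradients were poorly estimated.

1. Correct donor effects over all structures at once, preserving the differences between structures.

2. Put centered expression in X and standardized (|x|, y, z) in Y. The absolute value folds the hemispheres together.

3. Fit partial least squares (PLS) to predict Y from X. Select the component count by repeated tenfold cross-validation within 70% of samples, then test on the other 30%. Also hold out entire donors. About three components is typical.

4. Refit using every sample and calculate T = XR, with R the fitted rotation matrix. Look for roughly rostral-caudal, dorsal-ventral and medial-lateral patterns.

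5. At this point, select cortex. Spread its scores over the surface by distance weighting, tuning the smoothing on held-out scores. Average scores and PET values in identical parcels.

6. Fit glycolysis = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error.

7. Run spin tests and a regression on coordinates alone, because position can make any two smooth maps agree.

8. Repeat with PLS trained only on cortex, and bootstrap the R² difference. Support for the whole-brain advantage rests on one atlas and may partly reflect sample count, so also try a whole-brain subset as small as your cortical set.

9. If independent expression data are available, refit on shared genes, apply that model, and correlate regional scores between datasets. Expect the third gradient to be the least stable.

10. If these checks hold, rank parcels by observed minus predicted glycolysis and request the top eight.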